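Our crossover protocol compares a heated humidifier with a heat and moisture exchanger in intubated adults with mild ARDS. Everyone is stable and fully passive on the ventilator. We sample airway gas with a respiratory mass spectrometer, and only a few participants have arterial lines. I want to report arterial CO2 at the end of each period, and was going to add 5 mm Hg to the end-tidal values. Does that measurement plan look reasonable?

Change the breath you sample. In ARDS the ordinary gap is about twice your allowance, and it grows with hypercapnia, so it may differ between periods. Even a fast analyser cannot correct a gap arising in the lung.

At each period's end, confirm stability, passivity and tolerance of a pause, then note end-tidal CO2. Keeping oxygen unchanged, switch to 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2. Immediately hold end-inspiration for 10 seconds, and read PCO2 as the first 4-second exhalation finishes. Require a plateau and an effort-free flow trace. Restore the settings without taking back-to-back repeats.

Add nothing to this value. The gap does not persist as fixed dead-space dilution, and the reading typically lands 1–2 mm Hg above arterial, with a standard deviation near 3. That scatter could conceal small individual changes.

Supporting evidence is limited, so check your instrument using pre-hold blood from participants with lines. Calculate bias and limits of agreement, allowing for repeated measurements. Keep blood gases for tight control.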